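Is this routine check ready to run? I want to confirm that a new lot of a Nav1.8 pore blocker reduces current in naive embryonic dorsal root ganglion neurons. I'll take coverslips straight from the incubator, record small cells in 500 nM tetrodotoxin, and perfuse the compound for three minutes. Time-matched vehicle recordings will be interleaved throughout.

**Best answer:** Rundown can mimic block, but your vehicle recordings account for it.

Testing unchallenged cells can hide a treatment's effect when its target matters only under demand. Peptides that pull Nav1.8 off ankyrin-3 are an example. They lower conductance in sensitized or injured neurons but not resting ones, probably because the anchor retains newly delivered channels. Uninjured cultures therefore need cAMP stimulation between peptide pretreatment and recording.

Your compound, though, blocks the pore. Every Nav1.8 channel contributing to your current conducts through that pore, however it reached the surface, so the target already matters at rest. Go ahead without sensitization. Take a stable baseline, apply the blocker, and compare the fractional drop with vehicle.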